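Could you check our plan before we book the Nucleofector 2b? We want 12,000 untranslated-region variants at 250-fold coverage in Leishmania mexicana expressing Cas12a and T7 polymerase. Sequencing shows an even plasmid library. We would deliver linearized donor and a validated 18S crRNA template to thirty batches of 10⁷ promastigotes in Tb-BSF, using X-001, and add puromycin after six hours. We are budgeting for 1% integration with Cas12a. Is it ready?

Uneven starting DNA is the usual fear with a library, but your sequencing disposes of that.

What I would question is the borrowed efficiency. A rate belongs to the entire procedure that produces it, and when it rests on two separate improvements, adopting only the better-known one leaves you short by the whole factor of the other.

You have the cutting, worth about 25-fold, but your delivery conditions give only one transfectant per 1,400–2,000 cells. Thirty cuvettes would therefore make some 150,000–210,000 transfectants against a target of three million. The flasks would still fill, and you could mistake noise from about fifteen founders per variant for regulatory differences.

So it isn't ready yet. Your 1% also requires the Lonza Basic Parasite Nucleofector kit, which outperforms Tb-BSF roughly 20-fold with an identical pulse. The evidence is from one laboratory and doesn't say which part of the kit matters, so adopt its reagent, cuvette and volume together. Replace the thirty transfections with three, each containing 10⁸ cells in 100 µL of reagent and 20 µL of water carrying 10 µg each of donor and crRNA template. Recover each in 20–50 mL. Order six reactions, and spend the first on a limiting-dilution pilot to fix the final number.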